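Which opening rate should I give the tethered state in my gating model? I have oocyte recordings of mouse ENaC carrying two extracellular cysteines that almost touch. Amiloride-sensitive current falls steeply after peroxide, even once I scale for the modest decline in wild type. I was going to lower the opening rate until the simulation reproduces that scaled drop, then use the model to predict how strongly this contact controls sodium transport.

Remeasure the drop with a short, dilute copper pulse and both single mutants before fitting anything. Peroxide can strongly inhibit through one unpaired cysteine in a way DTT cannot reverse. Scaling to wild type misses this, so your fitted rate could absorb chemical damage. Copper can link the pair while leaving controls alone.

Put wild type, each single and the double through these steps.

1. Apply 10 mM DTT alone for two to five minutes. A response unique to the double suggests existing bonds, which may need reducing and washing before an oxidant has any effect.
2. On fresh oocytes, perfuse 1 µM copper sulfate for about 40 seconds. Begin with wild type, because sensitivity varies among species, and human ENaC can be inhibited at this dose.
3. Wash, then give 10 mM DTT for one minute. Look for a change specific to the double that survives the wash and reverses with DTT.
4. On other oocytes, use 0.045% peroxide for three minutes, wash for one and give DTT for two. A single mutant's excess loss that resists DTT indicates a side reaction.
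5. Take your fitting target from the reagent that moves the controls least. Peroxide is acceptable if both singles resemble wild type.

For every construct, divide amiloride-sensitive current after treatment by its starting value to get R. Independent effects without linking predict R_expected = R_single1 × R_single2/R_wildtype. Your target inhibition is 1 − R_double/R_expected. This is approximate because linking and side oxidation compete for the same thiol, so check a large correction against the other reagent.

That target describes whole-cell current. Converting it to a per-channel effect requires the fractions linked before and after treatment, and it cannot tell you which rate changed. Copper might also bridge the thiols instead of catalyzing a disulfide, and DTT would reverse either. Finally, this guidance rests on one cysteine pair, so let your own controls decide.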